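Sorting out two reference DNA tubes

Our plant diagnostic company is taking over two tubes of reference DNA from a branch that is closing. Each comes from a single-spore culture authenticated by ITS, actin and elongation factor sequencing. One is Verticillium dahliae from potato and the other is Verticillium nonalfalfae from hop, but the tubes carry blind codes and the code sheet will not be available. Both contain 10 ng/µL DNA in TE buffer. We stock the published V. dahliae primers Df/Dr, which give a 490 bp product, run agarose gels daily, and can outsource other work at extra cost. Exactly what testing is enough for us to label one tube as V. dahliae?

We have only two possible assignments, and both cultures are already authenticated, so we need just one trustworthy difference between them. The question is whether Df/Dr supplies it. These are close relatives, and a primer pair's name alone would not guarantee that it discriminates.

Here, though, Df/Dr is the V. dahliae pair designed for distinguishing Verticillium species, and V. nonalfalfae is among those it should exclude. The awkward relative for V. dahliae assays is the hybrid V. longisporum, some lineages of which carry V. dahliae sequences. That could matter with an unknown field isolate, but neither of our tubes contains it. Single-spore origin and three sequenced loci also leave little reason to suspect a mixture or an outdated species name.

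Could we get a misleading negative? At 10 ng/µL we have ample template, and a microlitre of TE in an ordinary reaction contributes too little EDTA to matter. More usefully, if the V. dahliae DNA were degraded or inhibited, we would get two blank lanes, which could not lead us to swap the labels. Cross-reaction or carryover would normally give us two positive lanes. To get a clean but reversed answer, we would need the true target to fail and the other tube to amplify falsely in the same run.

Testing the tubes together therefore gives us the comparison we need. A separate amplification control or outsourced sequencing would add very little to a result with one clear positive and one negative.

We should run one Df/Dr PCR on both tubes side by side, with a no-template control, and read the gel against our usual ladder. A clear 490 bp band from exactly one tube, with a clean blank, is enough to label that tube V. dahliae. We can be very confident in that assignment without further testing.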